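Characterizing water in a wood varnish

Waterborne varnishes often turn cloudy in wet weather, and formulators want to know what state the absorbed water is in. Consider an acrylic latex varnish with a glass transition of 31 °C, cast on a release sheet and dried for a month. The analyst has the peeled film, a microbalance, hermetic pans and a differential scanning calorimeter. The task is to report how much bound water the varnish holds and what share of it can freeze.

The result depends above all on giving the film about a week under water before it enters the pan. It is tempting to seal dry varnish with a droplet and rely on temperature cycles to mix them. Expect that shortcut to miss between a sixth and a half of the bound water and to show no freezing bound peak, probably because the water has not had time to penetrate.

1. Cut pieces of matching thickness and annealing history, and record their dry masses.
2. Immerse them in excess deionized water for seven days. Room temperature is a sensible default.
3. Weigh spare pieces daily. If they are still gaining at the end, quote the soak time with every result.
4. Seal a soaked piece in a tared hermetic pan. Its loaded mass minus its dry mass is the total water, W.
5. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the following cooling scan. Heating scans are unsuitable because free and freezing bound water melt together.
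6. Integrate the sharp exotherm near −20 °C and the signal from about −40 to −50 °C, including both parts if the latter is split.
7. Divide each heat by the crystallization enthalpy to obtain free water, F, and freezing bound water, B, respectively. State the enthalpy chosen. The conventional 334 J/g inflates total bound water, since water at −20 °C releases only about 290 J/g.
8. Calculate total bound water as W − F and nonfreezing water as W − F − B, and divide by dry mass. The share that freezes is B/(W − F).

Bound water should roughly follow the uptake found by weighing. If the cold peak is absent, extend the immersion before reporting zero. This procedure rests on a narrow range of acrylics, and shorter soaks or long, hot holds should be checked against week-soaked pieces before use.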